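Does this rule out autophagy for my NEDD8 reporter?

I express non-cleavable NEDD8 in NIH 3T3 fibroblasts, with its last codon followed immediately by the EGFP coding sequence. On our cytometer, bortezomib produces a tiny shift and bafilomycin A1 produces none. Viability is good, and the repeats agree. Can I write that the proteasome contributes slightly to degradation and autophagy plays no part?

Flat readings like these can arise while protein accumulates, because NEDD8 joined straight onto EGFP's N-terminus leaves it nearly nonfluorescent in mammalian cells. Neither conclusion is safe yet.

Rebuild with an eight-residue linker. Treat your fibroblasts with 10 µM MLN7243 for two to three hours, then divide the increase in mean fluorescence by the increase in unsaturated GFP band intensity. Trust flow only if this approaches the value for a known fluorescent, destabilized GFP blotted alongside. Blot the bafilomycin samples regardless, since the linked reporter's fluorescence response to autophagy inhibition remains unestablished.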